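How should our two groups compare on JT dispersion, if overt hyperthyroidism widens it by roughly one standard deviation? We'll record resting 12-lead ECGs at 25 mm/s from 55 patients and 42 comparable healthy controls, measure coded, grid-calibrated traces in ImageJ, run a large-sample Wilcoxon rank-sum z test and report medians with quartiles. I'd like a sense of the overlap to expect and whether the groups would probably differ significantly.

For roughly bell-shaped data, a shift of one standard deviation leaves about 60% overlap, and a random patient exceeds a random control about 76% of the time. Could the large-sample approximation mislead? That would take very small groups or overwhelming ties. With 55 and 42 people, the rank sum is very nearly normal under the null even for skewed measurements, and the usual correction handles ties. The expected z is roughly 4.4, giving about 99% power at a two-sided 0.05 level.

Expect the patients' median to lie somewhat above the controls' upper quartile, with partly overlapping interquartile ranges and a clearly significant difference, usually at p below 0.001.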